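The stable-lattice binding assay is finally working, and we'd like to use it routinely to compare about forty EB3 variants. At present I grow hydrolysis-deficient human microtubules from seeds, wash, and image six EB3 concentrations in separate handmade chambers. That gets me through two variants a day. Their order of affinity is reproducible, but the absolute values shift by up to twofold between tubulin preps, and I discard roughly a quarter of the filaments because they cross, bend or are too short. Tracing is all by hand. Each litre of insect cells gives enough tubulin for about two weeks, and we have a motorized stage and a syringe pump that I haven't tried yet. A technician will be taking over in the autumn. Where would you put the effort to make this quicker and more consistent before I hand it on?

Put the effort into titrating within one chamber, with wild-type EB3 as a daily reference.

- Use the pump to run all six concentrations, low to high, over saved stage positions. Confirm each plateau and complete washout, then repeat the first concentration to detect drift.
- Report Kd relative to wild type, which should cancel much of the prep effect. Pool tubulin preps and freeze single-use aliquots.
- Automate tracing with Fiji's Ridge Detection on an EB3-independent channel, rejecting crossed, bent and short filaments. Losing a quarter is fine once it costs no time. If bending becomes limiting and you use pure αE254Q, which tends to grow curved, try about 20% αE254Q with 80% αE254N, tuned to wild-type growth speed.

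Validate against three variants you've already measured, then have the technician repeat them from your written protocol. If EB3 won't wash out, use one channel per variant on a multichannel slide.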